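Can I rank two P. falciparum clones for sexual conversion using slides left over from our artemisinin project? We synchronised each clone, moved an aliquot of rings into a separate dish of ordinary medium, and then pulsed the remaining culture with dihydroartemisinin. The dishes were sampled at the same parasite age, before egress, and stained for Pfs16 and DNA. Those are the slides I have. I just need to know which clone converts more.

**Best answer:** Yes. Work out 100 × Pfs16-positive parasites / total parasites for each clone, and compare the percentages across independent cultures.

Pfs16 can mislead when rings are exposed to dihydroartemisinin and scored in that same cycle, because staining may increase without more gametocytes developing. However, you set your aliquots aside before adding the drug, so the cells on your slides never met it. The usual interpretation of the marker therefore holds. Score both clones with the same criteria, and report the values as their baseline conversion rates.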